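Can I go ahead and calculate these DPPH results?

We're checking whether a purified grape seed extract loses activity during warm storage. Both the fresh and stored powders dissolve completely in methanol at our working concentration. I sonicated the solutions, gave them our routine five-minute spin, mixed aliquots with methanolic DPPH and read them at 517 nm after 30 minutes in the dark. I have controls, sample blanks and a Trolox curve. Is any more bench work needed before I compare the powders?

Best answer: You can use the readings you have. Spinning ahead of an antioxidant assay becomes a concern with cloudy extracts, such as those from pulpy juice, where suspended matter can take reactive compounds into the pellet. In that situation you would keep the solids in during the reaction and filter immediately before measuring.

You say that both powders dissolve completely, though, and your reaction uses the same solvent. There is no particle fraction to lose, so the liquid you pipetted represents the whole sample. Adding a membrane after the reaction would recover nothing, and you would have to check that it did not bind DPPH.

Subtract each sample blank, then calculate percentage scavenging as 100 × (1 − corrected sample absorbance / control absorbance). Convert the values that fall within your standard curve to Trolox equivalents, allow for dilution and express them per gram of powder. Then compare fresh with stored material, using the variation between independently prepared solutions to judge whether any decline is real.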